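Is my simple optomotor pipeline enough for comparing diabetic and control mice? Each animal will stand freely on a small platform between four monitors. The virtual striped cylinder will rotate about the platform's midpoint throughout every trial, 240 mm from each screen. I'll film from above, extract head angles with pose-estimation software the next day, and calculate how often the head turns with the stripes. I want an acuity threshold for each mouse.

Yes, the ordinary pipeline suits this design. The arrangement that needs special handling is one where live tracking moves the cylinder's center along with the head. If that happens too quickly, mice appear agitated, and sometimes their reactions set off further shifts. Such systems should have their recentering deliberately slowed.

Your cylinder always turns about the platform's midpoint, and your head angles are extracted a day later. Neither a real jerk nor a tracking mistake can reach the screens, so you have nothing to slow. Proceed as follows.

1. Calibrate spatial frequency from the platform's midpoint, and match brightness and contrast across the monitors.
2. Synchronize the video with the stimulus log, so every frame has a known grating and direction.
3. Let each mouse settle, then present the spatial frequencies in shuffled order. Use both directions and a constant rotation speed, and include stationary gratings as a baseline.
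4. Extract head angles and compare a sample with the video. Discard badly tracked frames, and smooth only enough to suppress tracker noise, since heavy smoothing can erase brief following movements.
5. Calculate angular velocity. For each grating, divide the time spent turning with the stripes by the time spent turning against them, using the same velocity limits throughout. A ratio near one indicates no directional preference.
6. Choose a response criterion before unblinding, and take acuity as the spatial frequency at which the response falls below it as the stripes become finer.
7. Check how far heads stray from the midpoint. The fractional error in spatial frequency is up to about that offset divided by screen distance, so 24 mm in your arena means roughly 10%. Report this for both groups.

Keep the display as designed, and compare the diabetic and control groups using one threshold per mouse.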